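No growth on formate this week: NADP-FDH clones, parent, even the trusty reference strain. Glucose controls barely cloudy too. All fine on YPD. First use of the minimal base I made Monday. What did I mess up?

Monday's base is almost certainly the problem, and my first bet is missing nitrogen. Yeast nitrogen base comes with and without ammonium sulfate in very similar bottles. Poor growth on glucose with normal growth on YPD means this week's results say nothing against your clones, and the faint cloudiness is probably growth on carried-over nutrients.

Check the bottles and your weighing notes against these, in order:

- Nitrogen may be missing. You need either 6.7 g/L of YNB containing ammonium sulfate, or 1.7 g/L of the version without it plus 5 g/L ammonium sulfate. Check the dilution if you made a 10x stock.
- A supplement may have been left out. If the strains share an auxotrophy, YPD would hide it. For a base made from salts, check vitamins, trace elements and magnesium, which are easily forgotten because they go in separately.
- The pH may be wrong. Measure the finished medium against your usual value, typically 5 to 6 for yeast. Low pH also makes formate much more toxic.
- Autoclaving may have damaged vitamins or precipitated metals. Look for haze or sediment, and add these components filter-sterilised after cooling.

The quickest test is an overnight with washed reference cells at an OD of about 0.05 in 2% glucose. Set up Monday's base alone, then separate tubes with ammonium sulfate, required supplements, vitamins, or trace elements plus magnesium. Include an old or borrowed batch as the positive control. Whichever addition restores growth identifies the omission. If only the old batch works, suspect pH, a weighing error or overdosed trace metals.

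Make fresh base today so you can test it alongside, and discard Monday's afterwards. If the fresh batch also fails, swap the stock solutions and water for a colleague's.

Once the reference grows normally on glucose, restart the formate experiment from fresh minimal precultures, since this week's starved cells could lag and distort the comparison.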